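A glowing well seems to say that no antibiotic was made. Yet luminous test bacteria added in agar can die directly above a producer and survive around the edge, probably because a hydrophobic drug travels poorly through the gel.

Similarly, a fatty acid that fails to rescue lipid-starved worms seems unimportant, until its methyl ester works at an equal dose, possibly by passing through membranes more readily. Each negative may reflect failed delivery.

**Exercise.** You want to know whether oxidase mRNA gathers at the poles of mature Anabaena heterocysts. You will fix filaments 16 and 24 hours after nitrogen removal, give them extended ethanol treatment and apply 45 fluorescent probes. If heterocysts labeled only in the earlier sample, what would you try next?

**Solution.** The reagent must cross a layer that thickens between samples, and anything it cannot reach will seem absent. The probes stand for the drug or fatty acid, and the heterocyst envelope for the agar or membranes. You might wrongly decide that mature cells have no message to locate.

Those cases are solved by changing the medium or the molecule. Here you can change the time, because of a fact that neither would suggest: signal is dependable to about 20 hours, missing at 24, and present again at 48. Older envelopes are probably leakier.

Repeat with the same probes, adding a 48-hour harvest and exploratory ones at 30 and 40. Check blank cells for access with a ribosomal RNA probe. Late positives are not necessarily new proheterocysts, so look for reduced pigment together with a thick envelope in brightfield, and score polarity in those mature cells.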